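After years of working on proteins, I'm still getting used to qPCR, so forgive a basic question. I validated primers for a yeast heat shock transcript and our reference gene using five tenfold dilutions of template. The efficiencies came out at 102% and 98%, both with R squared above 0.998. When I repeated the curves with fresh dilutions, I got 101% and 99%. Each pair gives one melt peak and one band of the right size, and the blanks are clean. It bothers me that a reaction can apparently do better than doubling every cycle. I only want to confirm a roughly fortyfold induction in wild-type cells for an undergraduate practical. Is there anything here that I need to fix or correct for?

There's nothing to fix or correct. The usual acceptable range is 90 to 110%, and both of your primer pairs are reproducibly within two points of ideal, with single products and clean blanks.

You're right that a template can't more than double each cycle. The efficiency is only an estimate, calculated from the slope of Ct against the logarithm of template amount, so it scatters on both sides of the true value. Perfect doubling puts tenfold dilutions 3.32 cycles apart, while 102% corresponds to about 3.27 and 98% to about 3.37. A twentieth of a cycle is easily explained by ordinary pipetting and fitting error. It's much like recovering 102% of your protein from a column.

For the practical, use the standard ΔΔCt method. Subtract the reference Ct from the heat shock transcript's Ct in each sample, then subtract the untreated difference from the heated difference. The fold induction is 2 raised to the negative of that number. A fortyfold induction will appear as the heat shock transcript coming up about 5.3 cycles earlier, with the reference unchanged.

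Even if you took the 102% literally, correcting for it would only turn 40-fold into about 42-fold. That is smaller than the variation you can expect between students, since a difference of just half a cycle moves the answer to about 28-fold or 57-fold. It's worth putting that range in the handout, so that groups getting 30 and 55 can see that they have both confirmed the induction. Your primers are ready to use.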